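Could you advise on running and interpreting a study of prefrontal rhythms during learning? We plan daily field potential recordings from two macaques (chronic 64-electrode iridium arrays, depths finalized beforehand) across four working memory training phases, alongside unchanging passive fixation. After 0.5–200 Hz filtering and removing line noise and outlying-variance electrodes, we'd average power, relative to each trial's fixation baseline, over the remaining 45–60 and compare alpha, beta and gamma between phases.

Field potential power reflects synchronized synaptic currents near each contact, together with reference activity and noise. The question is what could change it between phases if learning left the rhythms untouched.

Electrode ageing is the first candidate, because training phase tracks time since implantation. However, depths are fixed, and dividing by the same trial's baseline cancels changes in gain. Added noise does not cancel and could compress weak gamma responses, but substantial deterioration should also appear in raw spectra and passive recordings. Repeating the comparison on electrodes retained throughout would expose any effect of changing channel membership.

The baseline could also change. A monkey that anticipates the cue may develop different fixation alpha or beta, shifting the ratio without any change in delay power. This would still be altered task modulation, and inspecting baseline power separately would locate it.

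Saccades and licking can add broadband power resembling gamma. These should matter mainly around response and reward, and much less during cue and delay epochs with fixation enforced.

The plan is reasonable as it stands. Compute baseline-relative power in decibels for each electrode, average within sessions, and compare equivalent cue and delay epochs in each monkey. Without a training effect, these profiles should stay roughly stable, or drift alongside recording quality. Active-task changes with stable passive responses would support an effect tied to learning or performing the task, whereas changes in both could reflect either generalization or drift. Report the results as changes in modulation from fixation, reserving the word rhythm for discernible spectral peaks.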